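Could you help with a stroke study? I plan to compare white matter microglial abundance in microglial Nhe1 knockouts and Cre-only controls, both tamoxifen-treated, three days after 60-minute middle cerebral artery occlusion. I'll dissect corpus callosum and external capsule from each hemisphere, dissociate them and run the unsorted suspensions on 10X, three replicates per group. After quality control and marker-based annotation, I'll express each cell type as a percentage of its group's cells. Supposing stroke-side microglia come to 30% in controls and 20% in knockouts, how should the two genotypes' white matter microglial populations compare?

My first thought is that 20% against 30% looks like a third fewer microglia, but I need to check what sets the denominator. A 10X run samples perhaps 5,000 to 10,000 cells, however many the tissue held, so each cell type's share depends on all the others.

Suppose a piece of control tissue yields 300 microglia and 700 other cells. The knockout could reach 20% with 175 microglia and the same 700 others, or with the same 300 microglia and 1,200 others. So I need about 1.7 times as many other cells to explain the whole difference with no microglial change.

Is that realistic three days after occlusion? Oligodendrocyte-lineage cells make up most of healthy white matter, roughly 70%, and are vulnerable to ischaemia. If they supplied 400 of my 700 other cells, their yield would have to rise a little over twofold. That is a lot for survival alone, but plausible if deleting Nhe1 protects the tissue and healthier cells also better withstand dissociation and mitochondrial-read filtering. Even a 50% rise would bring microglia down to 25%, half the observed gap.

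Infiltrating macrophages and neutrophils are also abundant by day three. Fewer of them in knockouts would raise the microglial share and hide a real reduction, while macrophages misannotated as activated microglia could inflate the control figure. These shifts could be as large as the effect being sought. The contralateral samples help with baseline differences, but cannot correct changes caused by the stroke.

I would conclude only that microglia form a smaller share of recovered cells in knockouts. Their actual number could be lower, unchanged or even higher. To decide, I would count microglia per volume and in total in matched corpus callosum and external capsule sections, using Iba1 with a lineage reporter if available, since P2RY12 and TMEM119 fall after stroke. I would count Olig2/CC1 cells alongside to see whether the denominator changed.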